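What does an average leave out? In sequence-learning tasks, people slow down when a practised pattern of button presses is replaced, but begin adapting within a few repetitions. Averaging the whole block therefore probably understates the initial disruption.

My other reading concerned cells lining blood vessels. The regulator DLC1 stops the signalling protein Rho from switching on at their underside, yet an extract of whole cells looks normal. In each case, the interesting portion is blended with portions behaving otherwise.

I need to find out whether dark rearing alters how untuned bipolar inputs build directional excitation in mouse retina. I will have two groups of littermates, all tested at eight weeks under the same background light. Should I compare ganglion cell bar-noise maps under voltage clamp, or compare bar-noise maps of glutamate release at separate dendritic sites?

The first option gives one signal for many sources, and changes in their arrangement can disappear on addition. The clamped current corresponds to the block average or extract. If rearing rearranged input widths but spared timing, I could get similar maps and report no effect. Here there may be no single affected portion to isolate, so I must sample across the dendrites.

I choose the release sites as the main experiment. In simulations, inputs sharing one time course yield almost as much selectivity through size, orientation or surround, with no recognisable postsynaptic signature. Whether rearing affects these is open. I will use small regions, several bar orientations and 20 ms bins, then compare the groups' gradients in both shape and timing along the preferred axis, allowing for grouping by cell and animal.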